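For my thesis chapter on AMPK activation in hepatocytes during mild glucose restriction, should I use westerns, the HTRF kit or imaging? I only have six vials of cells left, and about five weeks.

Use HTRF, provided you have a compatible reader and the kit suits your species. It gets many conditions from each vial and usually resolves modest changes better than westerns, while imaging could take all five weeks to optimize.

- Spend one vial on cell density and timing (15 minutes to 4 hours), with an activator such as 991 as a positive control.
- Use three or four for independent experiments, keeping the remainder in reserve.
- Measure phospho-ACC Ser79 if you can choose, since it often shows mild activation better than AMPK Thr172, and normalize to total.

Give controls the same medium change and lyse immediately, because handling activates AMPK. Freeze lysate from a few larger wells each time for a confirmatory western, which is also your fallback.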